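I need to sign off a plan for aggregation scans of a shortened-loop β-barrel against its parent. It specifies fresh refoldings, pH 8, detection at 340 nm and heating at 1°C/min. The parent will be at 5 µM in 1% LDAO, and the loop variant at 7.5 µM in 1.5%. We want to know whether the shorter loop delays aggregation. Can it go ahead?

The variant gets half as much again of both components. That keeps their proportion, but opposing effects needn't grow at the same pace, so the balance can still tip.

With LDAO it seems to tip towards protection, though I'm relying on one barrel, and separation by surplus micelles is only a possible explanation. The variant could show exactly the improvement we hope for without the loop contributing anything.

I won't approve it yet, because the same ratio doesn't mean the same assay. I'll add two parent series, one spanning 5 to 25 µM at 1% LDAO, and one spanning 0.5% to 4% at 8,600:1. Their trends may be opposite, so one won't do. Unless they argue otherwise, parent and variant will both run at 5 µM, 1% LDAO and 1°C/min.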